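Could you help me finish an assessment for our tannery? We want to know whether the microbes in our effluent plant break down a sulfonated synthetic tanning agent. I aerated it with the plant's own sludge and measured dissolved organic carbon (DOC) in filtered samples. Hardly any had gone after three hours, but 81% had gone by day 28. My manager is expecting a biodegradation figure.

Reporting 81% biodegradation could credit your microbes with destroying material that is merely stuck to them. Three hours is too early to reveal slow sorption or sorption of breakdown products.

Set up sealed respirometer bottles with CO₂ traps, including sludge-only blanks. Use 100–500 mg/L solids, at 2.5–4 mg per mg test carbon, and measure both DOC and oxygen consumption over 28 days. Give your manager net oxygen uptake as a percentage of the dose's measured chemical oxygen demand. A value below 60% alongside high DOC loss suggests removal without mineralization.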